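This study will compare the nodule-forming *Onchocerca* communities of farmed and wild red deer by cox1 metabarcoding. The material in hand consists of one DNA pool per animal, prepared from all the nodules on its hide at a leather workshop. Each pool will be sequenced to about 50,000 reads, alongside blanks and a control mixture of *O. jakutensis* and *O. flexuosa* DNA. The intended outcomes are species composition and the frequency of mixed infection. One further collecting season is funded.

**Existing pools.** These will support conclusions about *O. jakutensis* nodules, which accompany the hide at skinning. Because *O. flexuosa* nodules usually remain in the back-muscle fascia, missing reads will not count as evidence of absence. Neither read depth nor the control mixture accounts for worms that never entered the tube.

**New material.** Composition and mixed infection will be assessed in next season's deer, enrolled irrespective of visible nodules. Before trimming, we will search each inner hide and its matching carcass, covering the fascia from shoulder blades to sacrum and the thighs. We will record nodule positions, check worm morphology and sequence a separate pool for each surface.

**Estimates.** An animal will count as positive for a species found on either surface. Only animals with both surfaces examined will enter the comparison of farmed and wild deer. We will also tabulate species by surface for each processor, since skinning practices may differ.

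**Negative results.** The approximate upper 95% limit is 3/(n × s), for n animals and detection probability s. We will omit it for *O. flexuosa* in hide pools, where s could approach zero.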